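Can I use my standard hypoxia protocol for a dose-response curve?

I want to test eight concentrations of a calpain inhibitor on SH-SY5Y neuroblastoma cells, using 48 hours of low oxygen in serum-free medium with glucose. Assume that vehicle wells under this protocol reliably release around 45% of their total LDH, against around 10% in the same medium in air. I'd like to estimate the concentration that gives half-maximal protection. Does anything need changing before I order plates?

Keep your current medium, and put matched hypoxic and normoxic vehicle controls in every run. The gap between them is what your inhibitor has to close, and on your figures it is plenty.

There is a situation in which I would advise otherwise. In SK-N-SH neuroblastoma cells with glucose available, taking serum away can eliminate most hypoxic damage. Experience varies from lab to lab, so someone building a new neuroblastoma model should start from 10% serum and check it alongside serum-free medium. Your protocol already gives clear injury over its own normoxic control, which settles that worry. It needs no added serum.

For the curve, correct the readings with cell-free blanks and express them relative to lysed wells. Then calculate percent protection as 100 × (hypoxic vehicle − hypoxic treated)/(hypoxic vehicle − normoxic vehicle), and fit that against log concentration. Run the same doses in air to reveal any toxicity from the inhibitor itself. Order the plates and use the protocol you have.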